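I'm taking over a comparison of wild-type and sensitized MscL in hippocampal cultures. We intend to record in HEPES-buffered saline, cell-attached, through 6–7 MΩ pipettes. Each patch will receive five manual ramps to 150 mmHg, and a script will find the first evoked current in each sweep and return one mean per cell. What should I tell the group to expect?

Taking a mean assumes that all five pulls probe the same object. Yet anything braced by a deformable scaffold may be in a different mechanical state on the fifth pull than on the first. An average across those states depends partly on when the bracing gave way.

The brace here is probably the neuron's cytoskeleton. While it holds, even a sensitive channel needs strong suction. The script would mix those high values with lower ones, dragging the mutant toward wild type. I'd predict a shrunken difference and scattered mutant means, and we'd undersell the mutation.

The sweeps actually fall into two classes. Partial responses, the small noisy bursts common early on, have nearly the same threshold across variants. Only the full responses that come with repetition reveal the mutation. Their threshold can be around 40% below wild type's, though I can't promise that from evidence on a single mutant.

I'll propose starting at ten cycles, since five may yield few full responses. Before running the script, I'll mask variant and pressure and identify full sweeps by their greater size, lower noise and sharp closure. Sweeps that don't regain baseline go out. The script will return two means per cell, and we'll compare variants on the full one.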